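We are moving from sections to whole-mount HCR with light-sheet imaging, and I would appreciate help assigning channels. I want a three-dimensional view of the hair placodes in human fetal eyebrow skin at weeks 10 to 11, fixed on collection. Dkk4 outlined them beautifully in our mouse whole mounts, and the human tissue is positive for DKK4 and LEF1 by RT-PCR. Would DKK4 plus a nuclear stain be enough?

Give your main channel to EDAR or SHH, which will locate placodes and confirm intact RNA. Expect DKK4 to be blank: in uncultured human fetal skin it is too scarce to image, despite PCR bands and other active WNT targets.

If you keep DKK4, validate its probes on skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2. Include a vehicle control, since culture alone induces a little. Signal after stimulation lets you call blank native placodes "below detection". Without it, troubleshoot the probes and stimulation first.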